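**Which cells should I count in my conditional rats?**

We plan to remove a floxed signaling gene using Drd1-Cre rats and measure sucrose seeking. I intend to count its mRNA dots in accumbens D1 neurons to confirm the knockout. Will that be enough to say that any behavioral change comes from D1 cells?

Your counts leave out D2 neurons. In the adult male mouse accumbens shell, deleting Sulf1 with one GENSAT Drd1-Cre line pushes most D2 cells below the mRNA threshold too. The cause is unresolved, and in your rats it is only a possibility to check.

Co-label the deleted exons, Drd1 and Drd2 in conditional, Cre-negative and germline-null rats, three each, in one batch. Score blind. Call the loss selective there if D1 matches nulls and D2 matches controls. If both decline, leave out the D1-only claim.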